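A control is untreated only if nothing else in the procedure delivers the treatment. Otherwise, part of the response is over before the comparison starts.

Making germ-cell precursors from rhinoceros stem cells involves two stages with the growth factor BMP4. Omitting the second dose looks like a negative control, yet in some cells it gives the best yield. The first exposure may already have met their need.

In legume nodules, nitrate turns down the genes for an oxygen-carrying protein. The small amount in many standard feeds is enough to start this process. Measured against plants on that feed, a larger dose appears to repress the genes less than it truly does.

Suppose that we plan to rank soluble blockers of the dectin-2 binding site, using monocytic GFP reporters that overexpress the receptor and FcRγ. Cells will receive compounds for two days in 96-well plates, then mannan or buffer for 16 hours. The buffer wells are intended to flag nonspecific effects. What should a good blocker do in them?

These wells are presumed to contain nothing to block. Yet where an input comes with the system, the reference already includes a response to it. Like the early BMP4 or the nitrate in the feed, the culture's high-mannose glycans reach every group. A true blocker may therefore dim the buffer wells and be wrongly rejected as nonspecific.

With extra FcRγ, a high baseline is most plausibly recognition of these glycans. They cannot be dropped from a recipe, so establish their contribution by competition before screening. Culture for about 48 hours in ordinary medium, 25 mM mannose or 25 mM galactose, followed by 16 hours of mock stimulation. If mannose selectively reduces GFP, expect good blockers to do likewise, and judge specificity on dectin-1 signaling instead.

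The added adaptor can also obscure graded effects, reducing information even as brightness rises and EC50 falls. Run a full mannan titration beside receptor-only cells, and screen in the line that separates doses more reliably.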